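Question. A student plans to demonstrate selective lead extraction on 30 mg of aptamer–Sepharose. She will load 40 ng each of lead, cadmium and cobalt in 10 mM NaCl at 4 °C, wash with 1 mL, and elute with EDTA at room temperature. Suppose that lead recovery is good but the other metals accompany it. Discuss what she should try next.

Model answer. The experiment exposes minute amounts of solute to an extensive solid and attributes all retention to one kind of site. Yet weak, incidental contacts can be numerous enough to compete with the intended one. In single-molecule pulling assays, for instance, a bead may score as active though its protein is probably just stuck on, without the designed linkage.

Here the incidental contacts come from the phosphate backbone and support, which retain divalent metals in dilute salt whatever the sequence. Replacing the aptamer would therefore miss the problem. Nor would a cleaner eluate prove success: potassium-containing saline can reject cadmium and cobalt while control DNA still holds lead, so recovery still overstates recognition.

She needs a medium that suppresses sequence-independent retention, and the known choice is 5 mM MgCl₂ alone at pH 6.0. Magnesium probably occupies the incidental sites. She should condition and load in it at 4 °C, extend the cold wash to 5 mL, and run poly-T sorbent in parallel, measuring each metal in every fraction. Allowing time for slow elution, she should obtain roughly 80% lead recovery from the aptamer, roughly 10% from poly-T, and little cadmium or cobalt.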